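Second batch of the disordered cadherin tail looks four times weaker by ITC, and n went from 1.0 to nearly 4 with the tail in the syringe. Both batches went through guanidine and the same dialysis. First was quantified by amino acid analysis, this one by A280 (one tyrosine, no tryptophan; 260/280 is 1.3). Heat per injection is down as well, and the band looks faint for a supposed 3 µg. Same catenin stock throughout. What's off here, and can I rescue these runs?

Your second batch is probably about fourfold less concentrated than you think. A 260/280 of 1.3 indicates nucleic acid, which easily swamps one tyrosine's absorbance. Overestimating the titrant inflates n and Kd together and shrinks the apparent enthalpy, and the faint band agrees.

- Send the actual syringe stock for amino acid analysis. Meanwhile, compare it against batch one dilutions on a gel, since disordered proteins stain unusually.
- Refit with the measured concentration. If n, Kd and enthalpy all match batch one, the runs are usable. Fixing n at 1 and floating the syringe concentration is only a provisional rescue.
- If they still differ, or the titrations never saturated, repeat after nuclease treatment and anion exchange, aiming for a 260/280 below about 0.7.

Quantify future cleaned batches by A205, in a buffer transparent there.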